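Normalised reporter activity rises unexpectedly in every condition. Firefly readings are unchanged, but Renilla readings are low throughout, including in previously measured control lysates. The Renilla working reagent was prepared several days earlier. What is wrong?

Your Renilla working reagent has most likely gone off. Its substrate, coelenterazine, oxidises in aqueous buffer, and the smaller Renilla denominator inflates every ratio. Low readings from previously measured lysates point to detection rather than transfection.

Make fresh reagent just before use and compare it with the old batch on the same control lysate. If the signal returns, reread your samples from fresh aliquots of lysate, measuring both luciferases. Don't rescale the old ratios, since readings near background are unreliable.

If fresh reagent also reads low, check that the second injector is primed and delivering its full volume, or add reagent by hand. If that doesn't help, try a new vial of substrate. Keep the concentrated stock dark, tightly capped and frozen, and dilute only what you need that day.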